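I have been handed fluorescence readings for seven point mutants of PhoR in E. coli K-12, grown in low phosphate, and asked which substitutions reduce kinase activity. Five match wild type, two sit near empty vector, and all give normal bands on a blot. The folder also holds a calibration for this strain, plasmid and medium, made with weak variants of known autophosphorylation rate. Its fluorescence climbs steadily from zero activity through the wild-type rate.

Can I trust the five normal readings? I could not if a fraction of the kinase's activity were enough to drive full output, because badly weakened mutants would then look like wild type. In that case I would have to purify them and measure autophosphorylation directly. But the calibration shows that this reporter, under these conditions, follows activity across the whole range I care about, so a substantial loss would show. I will read the mutants off the curve and report two as impaired and five as having no detectable defect.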